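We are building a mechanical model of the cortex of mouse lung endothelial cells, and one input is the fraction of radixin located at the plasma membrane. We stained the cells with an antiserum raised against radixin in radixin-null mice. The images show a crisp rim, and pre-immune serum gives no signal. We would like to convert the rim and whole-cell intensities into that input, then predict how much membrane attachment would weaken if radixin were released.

Brightness sums everything the serum binds, and even knockout hosts can make antibodies against their own paralogs. With radixin abundance T, moesin abundance P and relative reactivity r, intensity is proportional to T + rP. Radixin's share is therefore T/(T + rP). As T approaches zero, your membrane fraction describes moesin, which also lines the membrane. Ezrin adds a similar term.

Before modeling, blot these exact cells for all three proteins beside liver and purified standards. Calculate rim over total intensity only if radixin is detectable and the staining vanishes in matched radixin-null cells.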